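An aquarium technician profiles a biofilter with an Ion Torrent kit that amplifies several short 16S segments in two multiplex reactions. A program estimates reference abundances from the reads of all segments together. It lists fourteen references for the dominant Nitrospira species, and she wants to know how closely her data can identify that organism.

**Could fewer segments give fewer candidates?**

Yes. The program fits counts, so an overamplified segment or miscalled bases can recruit additional references.

**What should she run?**

She should reconstruct the community from every segment separately, keeping the combined run's settings. For each run, she splits every group belonging to her species equally among its references, rescales those frequencies to proportions p totalling one, and calculates ambiguity as exp(−Σ p ln p).

**What should she report?**

She should give every ambiguity and the least ambiguous run's candidates, which remain tentative and need checking against the other segments.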